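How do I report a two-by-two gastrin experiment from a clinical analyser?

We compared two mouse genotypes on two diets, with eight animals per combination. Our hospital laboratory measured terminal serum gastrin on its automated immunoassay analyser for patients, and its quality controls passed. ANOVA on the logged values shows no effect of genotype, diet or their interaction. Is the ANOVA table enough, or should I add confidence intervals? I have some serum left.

Submit sera from several mice with established high gastrin, plus matched normals, before reporting either. Hospital controls verify measurement of human gastrin. A human ELISA, even one published for mice, can miss mouse hypergastrinaemia. Documentation is scant, but your analyser also depends on antibodies chosen for humans.

Request spike and dilution checks too, although neither proves recognition of mouse hormone. Divide the high group's geometric mean by the normal group's. If the expected rise is lost or heavily flattened, your null result is uninformative, so remeasure by a radioimmunoassay validated in mice.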